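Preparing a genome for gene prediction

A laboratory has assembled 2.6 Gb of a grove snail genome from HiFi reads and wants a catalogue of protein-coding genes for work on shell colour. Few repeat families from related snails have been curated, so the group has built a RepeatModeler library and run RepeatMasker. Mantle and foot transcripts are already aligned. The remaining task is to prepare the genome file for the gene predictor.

Add a standalone tandem repeat search to the mask before predicting genes. RepeatModeler targets interspersed elements, and RepeatMasker's internal tandem search targets short units. Long satellite arrays can escape both, leaving perhaps a quarter of an array-rich assembly to be treated as ordinary sequence.

1. In a working copy, replace interspersed repeats with Ns so they are not counted again.
2. Run Tandem Repeats Finder on each scaffold with `2 7 7 80 10 50 500 -d -h -l 10`.
3. Convert the hits to zero-based BED and merge them with all RepeatMasker intervals.
4. Apply this union to the original assembly with `bedtools maskfasta -soft`.
5. Confirm that the added mask largely spares coding exons supported by the transcripts, then give the file to the predictor.

Report repeat content as union length divided by assembly length. Percentages for individual classes depend on the pipeline, even when interspersed totals agree. Some genomes gain little from the extra search, and its effect on prediction accuracy is unmeasured, so inspect gene models in the newly masked regions with and without it.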